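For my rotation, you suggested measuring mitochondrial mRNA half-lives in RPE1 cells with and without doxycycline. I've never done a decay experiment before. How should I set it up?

Block mitochondrial transcription and follow the remaining RNA by RT-qPCR. I'd use the POLRMT inhibitor IMT1B, starting around 5 to 10 µM. Pilot two doses first, because faster decay at the higher one suggests the lower gives an incomplete block.

Pretreat with vehicle or doxycycline for 24 to 48 hours and keep it present throughout. Start at 10 µg/mL to inhibit mitochondrial translation, and check COX1 protein by blot. Seed one well of a 12-well plate per condition and time point, aiming for 60% confluence because RPE1 cells arrest when crowded. Add IMT1B and lyse directly in TRIzol at 0, 0.5, 1, 2, 4, 6 and 8 hours, with DMSO controls at the end. Use a separate plate for each time so the others stay warm.

Treat with DNase, prime with random hexamers and include no-RT controls, since leftover mtDNA looks like stable RNA. Measure ND1, ND2, CYTB and COX1 against nuclear references such as TBP and PPIA. Compare the starting levels too. Translation inhibitors may lower COX1 mRNA, raise it or leave it unchanged, with results differing between labs, so let the blot tell you whether doxycycline worked.

Normalise each condition to its own time zero, plot the natural log against time, and divide 0.693 by the slope's magnitude, excluding any plateau. Expect roughly one to several hours, extend the course for slower transcripts, and compare half-lives across three independent experiments.

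Ethidium bromide is a cheaper but less specific block. If shutoff itself seems to distort decay, we can try 4-thiouridine labelling.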